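# Estimating bouton density from axonal varicosities

## Does each varicosity on a fluorescently filled axon mark a synapse?

On corticocortical axons from primary motor and secondary somatosensory cortex in fixed mouse layer 1, expect only about 63% of confocal varicosities to be synaptic, an estimate that rests on one animal. Hollow thickenings and swellings holding only mitochondria inflate the count. Larger swellings are more often synaptic, but do not expect a size cutoff to guarantee a synapse.

Counts can also miss synapses between swellings. These make up perhaps a quarter of posterior thalamic synapses across layers, but only about 5% of ventral posteromedial thalamic synapses. True density can therefore be lower or higher than your count suggests.

## Can I apply a standard correction?

No. Results differ between labs, so check your own material. Over 90% of posterior thalamic swellings in layer 1 are synaptic when the swellings are defined by electron microscopy (EM). Whether pathway or method explains the gap from the corticocortical value is unknown. On dopamine axons, very few swellings form synapses.

For N varicosities along axon length L, raw density is N / L and corrected density is p × N / (s × L). Here p is the fraction of varicosities that are synaptic, and s is the fraction of presynaptic sites detected optically.

Use p = 0.63 only provisionally, for preparations closely matching the corticocortical one above. That value says nothing about s, and is not established for other layers, live imaging or synaptic markers.

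## How can I measure both fractions?

One workable way is to match confocal images to volume EM.

1. Label vessels with 5 µM DiD in the perfusion flush, then fix with 2.5% paraformaldehyde and 1.25% glutaraldehyde.
2. Image axons and vessels at about 100 × 100 × 450 nm. Then acquire EM at about 11 × 11 × 30 nm, spanning at least 40–50 µm per dimension.
3. Fit an affine registration to vessel branch points.
4. Trace EM axons crossing a 5 µm cube at your axon's predicted position, keeping those staying within 5 µm of its path. In mouse cortex, usually one remains after about 40 µm.
5. Confirm the match by varicosity pattern.
6. Score varicosities for synapses to obtain p, and search the intervening shafts to obtain s.

## Does my experiment need this calibration?

Recalculate your result across widely varying p and s, letting them differ between groups. If your conclusion holds, or EM is unavailable, report raw varicosity density with that sensitivity range. Otherwise, measure both fractions, ideally in several animals. If both are near 1, use counts as bouton estimates. If not, correct for both and carry their uncertainty.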